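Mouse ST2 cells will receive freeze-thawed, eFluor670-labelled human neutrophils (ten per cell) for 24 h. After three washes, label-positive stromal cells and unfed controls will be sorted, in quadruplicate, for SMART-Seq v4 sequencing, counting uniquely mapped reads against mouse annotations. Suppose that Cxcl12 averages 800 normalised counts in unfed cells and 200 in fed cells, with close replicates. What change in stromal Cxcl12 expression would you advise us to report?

My first thought is that human RNA carried in with the neutrophils could distort the mouse counts. An ST2 cell holds roughly 10–20 pg of RNA and a neutrophil roughly 0.1–0.5 pg. All ten targets would therefore bring about 1–5 pg, before losses from freeze-thawing, a day among nucleases, washing and lysosomal digestion. Little should remain as intact polyadenylated template.

To turn 800 into 200 by dilution alone, foreign reads would have to make up three quarters of the counted library. That is far beyond the likely supply. Most human reads would also fail to map to mouse, costing depth that normalisation corrects. Some conserved transcripts could cross-map, but neutrophils express essentially no CXCL12, and any such reads would raise its count. A combined human and mouse alignment is an easy check, though I wouldn't expect it to alter this result.

I also wonder whether sorting selects cells that were already low in Cxcl12. That would require the engulfing cells to be a distinct subset starting at a quarter of the population average. It is possible, but unlikely to explain so large a difference in one cell line given abundant targets for 24 h. Label-negative cells from fed wells would help if you later want to separate engulfment from exposure to neutrophil material.

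I would report approximately fourfold lower stromal Cxcl12 mRNA, a 75% reduction or log2 fold change of −2, in label-positive ST2 cells after 24 h of feeding compared with unfed controls.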